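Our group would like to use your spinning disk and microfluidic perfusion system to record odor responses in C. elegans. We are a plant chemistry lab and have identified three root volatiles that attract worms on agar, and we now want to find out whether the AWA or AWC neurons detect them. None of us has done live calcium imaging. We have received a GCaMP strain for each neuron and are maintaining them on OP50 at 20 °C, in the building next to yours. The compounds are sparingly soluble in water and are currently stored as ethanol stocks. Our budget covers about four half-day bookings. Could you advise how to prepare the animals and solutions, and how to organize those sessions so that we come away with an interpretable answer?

I would use the first booking for training and positive controls, the second and third to screen both strains, and the fourth to repeat promising results, aiming for ten worms per finding across two days.

Pick about 40 fluorescent L4 larvae per strain onto OP50 the day before each session, and bring them as young adults on their plates. Bring food-free plates too, because AWC may show no response to odor removal in worms straight off food. This varies between labs, so in the first booking, test the AWC positive control on separate worms fasted for 0, 30 and 60 minutes, going longer if needed. Use the shortest reliable interval throughout, counting time in the chip.

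Dilute the stocks that morning in S basal without cholesterol, using capped glass vials. Start at 1, 10 and 100 µM, rejecting anything cloudy or showing droplets. Match ethanol in every solution, including the buffer, ideally at 0.1% or less. For positive controls, bring diacetyl at 1:1,000,000 for AWA and isoamyl alcohol at 1:10,000 for AWC.

Record at 5 to 10 frames per second with low laser power, allowing 30 seconds each for baseline, odor and washout. AWA brightens when odor arrives, whereas AWC dims and then brightens on removal. Screen the highest soluble dose first, varying compound order, and save lower doses for hits. Give each worm a solvent-only switch first and its positive control last, and flush between compounds, since they cling to tubing and chips.

Responses can be relayed from other neurons, so showing direct detection needs follow-up in unc-13 and unc-31 mutants. Meanwhile, testing odr-7 (AWA-defective) and ceh-36 (AWC-defective) mutants in your agar assay provides independent evidence without microscope time.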